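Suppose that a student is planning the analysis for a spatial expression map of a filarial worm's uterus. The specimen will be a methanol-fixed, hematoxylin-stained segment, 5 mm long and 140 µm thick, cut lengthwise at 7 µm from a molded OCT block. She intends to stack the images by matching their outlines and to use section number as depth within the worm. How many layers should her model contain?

Dividing thickness by step size gives twenty, but this equates depth in a support with depth in the slender object that it holds. The two agree only when the object is parallel to the cuts. Otherwise each slice samples a range of depths, and the discrepancy grows with length.

The support here is the block, and its face says little about how the worm froze. At 1°, the ends differ in depth by 87 µm, or about twelve sections. Tissue would then appear in some thirty-two sections, only about seven of them full-length. Matching the partial outlines could superimpose different stretches of uterus and blur a real gradient.

The twenty-layer model should therefore be prepared for at the cryostat, by re-embedding the segment on a surface cut by the blade. The student sections plain OCT on the chuck until it is flat, locks the head angle and marks the chuck's rotation. She frees the cold segment of old OCT, sets it down so that it touches everywhere, and freezes it under a little chilled OCT without melting the bed. After reseating and equilibrating the chuck, she collects from the first trace. She should confirm that both ends arrive within a few sections, then assign up to about twenty layers.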